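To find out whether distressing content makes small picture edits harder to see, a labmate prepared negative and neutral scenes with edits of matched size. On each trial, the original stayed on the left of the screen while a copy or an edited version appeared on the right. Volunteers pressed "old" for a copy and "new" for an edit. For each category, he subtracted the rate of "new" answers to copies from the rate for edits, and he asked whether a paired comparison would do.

Keep the two answers and run the paired comparison as proposed. Counting "new" as success becomes misleading when people must retrieve the original from memory, because they may reject an edited picture without ever recalling its source. Such tests need a separately scored "similar" answer. Here the original remained on the screen throughout the judgment, so there was nothing to retrieve. His subtraction already allows for a general tendency to report edits. He should give the mean difference between categories with its confidence interval and describe it as perceptual change detection.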